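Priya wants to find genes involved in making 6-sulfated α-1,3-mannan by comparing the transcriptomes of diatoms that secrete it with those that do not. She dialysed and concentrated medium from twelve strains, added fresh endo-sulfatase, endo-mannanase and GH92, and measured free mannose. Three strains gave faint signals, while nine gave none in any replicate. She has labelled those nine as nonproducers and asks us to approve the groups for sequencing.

Those nine strains are inconclusive, so sequencing should wait. Dialysis retains other polymers, and even fresh enzymes can fail completely on unfractionated exudate. The cause is uncertain, but producers could be sitting in her comparison group. She should fractionate all twelve media by anion exchange, locate the mannose-rich fractions by acid hydrolysis, then desalt and digest them. Because the product is mostly mannose-6-sulfate, she must also add an exo-acting sulfatase before measuring mannose. A strain earns "not detected" only if mannan spiked into its purified fraction responds as strongly as in buffer.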